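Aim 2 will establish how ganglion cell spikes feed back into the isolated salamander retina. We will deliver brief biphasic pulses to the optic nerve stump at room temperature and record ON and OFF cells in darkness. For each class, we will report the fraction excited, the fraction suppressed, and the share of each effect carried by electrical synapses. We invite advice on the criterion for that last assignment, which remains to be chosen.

The open criterion has to bridge two different claims: that an intervention causes an effect, and that the effect takes a particular path. Forcing many elements into action together may leave them temporarily more responsive, and from outside this can look just like a message passed between neighbours.

In this aim, the nerve volley does the forcing, and the brief rise in firing is the apparent message. It will be tempting to accept that rise as electrical transmission whenever a cell lacks antidromic spikes and ignores bath shocks. Neither observation establishes a network origin, and that rule could badly inflate the coupled share in both classes.

In salamander, early excitation persists under a gap-junction blocker that removes the later suppression in most cells. A transient change in intrinsic excitability may contribute, although support for this is thin and indirect.

I recommend a pharmacological criterion, applied to each phase independently. Use cells firing above 1 Hz, with 100–200 shocks before and during 100 µM meclofenamic acid, and treat loss of suppression as confirmation of drug action. In separate runs, block inhibition with 100 µM picrotoxin and 1 µM strychnine. Suppression sensitive to both treatments supports a route through coupled inhibitory amacrine cells. Excitation that outlasts the gap-junction block should be listed as dependent on nerve stimulation, with its mechanism unresolved.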